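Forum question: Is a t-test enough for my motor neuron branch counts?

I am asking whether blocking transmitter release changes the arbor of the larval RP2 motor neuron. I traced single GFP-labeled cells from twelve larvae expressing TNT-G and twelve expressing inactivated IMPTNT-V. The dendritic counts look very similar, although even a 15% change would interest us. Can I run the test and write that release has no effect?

Best answer: Testing TNT-G against IMPTNT-V alone is customary, but it gives the same null result whether neither construct changes branching or both do. IMPTNT-V can have a small effect of its own, possibly through leftover activity. That hardly matters for a severalfold change, but it could obscure 15%.

Repeat the crosses with a third genotype carrying just the driver and GFP in the same background. Score dendrites and terminals separately, since they can move in opposite directions. With means R (GFP only), I (inactivated) and T (active), put confidence intervals on three differences:

- T − R gives the total change.
- I − R gives the control's own shift.
- T − I gives what the active toxin adds.

Trust the control only if the interval for I − R rules out shifts that matter against your 15% threshold. If I falls between R and T, your original test may understate the effect. The published evidence rests on one cell type, so only your own larvae can tell you how RP2 behaves.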